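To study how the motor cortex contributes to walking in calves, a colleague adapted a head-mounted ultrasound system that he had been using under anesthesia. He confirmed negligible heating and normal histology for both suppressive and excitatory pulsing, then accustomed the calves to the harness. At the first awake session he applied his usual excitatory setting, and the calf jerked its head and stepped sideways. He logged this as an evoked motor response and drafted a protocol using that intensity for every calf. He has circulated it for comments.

The movement should be treated as disturbance until shown otherwise. In awake sheep, intensities that were uneventful under anesthesia commonly provoke head shaking, while excitation at tolerated levels is not expected to move a limb visibly. Normal histology and harness training do not establish tolerance. The calf may have felt the beam on its scalp, which is exposed before skull attenuation, although the mechanism is unknown and need not involve pain. I recommend the following revision.

1. He should estimate in situ spatial-peak pulse-average intensity as the free-water value times skull intensity transmission, then multiply by duty cycle for the temporal average. Transmission is about 0.26 for sheep at 250 kHz, but calves need their own value. A low average does not guarantee comfort.

2. Before recording, he should give every calf five excitatory bursts and, in a separate test, about ten seconds of suppressive pulsing.

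3. After any reaction, he should decrease the intensity and repeat until the calf remains settled. This is the most important change. Sheep often finish at about a third of the anesthetized setting, near 5 W/cm² in situ, and occasionally at a tenth. These figures have slender support and may not transfer to calves. Beginning low and increasing is a gentler option, but it has not been validated.

4. Each calf's final intensities should be recorded and applied in its off-target controls. He should randomize on-target, off-target and no-ultrasound sessions and use video to remove unrelated movement.

5. He must then verify that an effect remains. For suppression, he should record electromyography bilaterally during steady walking and express rectified amplitude in 30-second segments as percentage change from baseline. The evidence he needs is a reversible contralateral decrease, perhaps only a few percent, that the controls lack.

Tolerance should be checked again whenever he alters the restraint, frequency or beam path.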